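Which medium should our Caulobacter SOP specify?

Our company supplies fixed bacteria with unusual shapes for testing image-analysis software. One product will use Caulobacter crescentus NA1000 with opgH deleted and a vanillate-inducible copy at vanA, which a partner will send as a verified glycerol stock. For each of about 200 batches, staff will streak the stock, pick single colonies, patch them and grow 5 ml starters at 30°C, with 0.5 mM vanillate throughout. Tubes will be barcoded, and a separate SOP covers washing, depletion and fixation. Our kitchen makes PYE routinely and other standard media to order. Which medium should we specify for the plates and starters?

What staff will see at this stage is colonies and turbid starters. What the product needs is cells that still depend on vanillate for OpgH, so that they change shape when it is withdrawn. The medium matters if it lets those two things come apart, most plausibly by stressing the cells enough to favour suppressors or mutants that express opgH without inducer.

OpgH makes osmoregulated periplasmic glucans, and PYE is a dilute medium, so envelope stress deserves a thought. However, that concern applies to cells short of OpgH. Here the streaks, patches and starters all contain 0.5 mM vanillate, a normal inducing concentration, and complemented cells should gain little from an escape mutation. Each batch also returns to the verified stock, so 200 batches are 200 short, separate histories, with no serial passage through which a variant could accumulate.

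Caulobacter can metabolise vanillate, so the amount added need not equal the amount remaining. But inducer is renewed at every step, and ordinary colonies and small starters allow little further growth by the time they are dense enough to draw it down. Existing OpgH would also have to be diluted or degraded before selection began. This gives no good reason to change the base medium.

A defined medium such as M2G would reduce variation between lots of peptone and yeast extract, but it would slow growth and change the salts surrounding an envelope mutant, with no evident benefit. The shapes being sold develop during depletion, which has its own SOP. These earlier steps only need to deliver healthy cells, and the kitchen's routine medium is well suited to that.

Specify PYE agar for the streaks and patches and PYE broth for the 5 ml starters, all with 0.5 mM vanillate at 30°C as planned. I am confident this is the appropriate choice.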